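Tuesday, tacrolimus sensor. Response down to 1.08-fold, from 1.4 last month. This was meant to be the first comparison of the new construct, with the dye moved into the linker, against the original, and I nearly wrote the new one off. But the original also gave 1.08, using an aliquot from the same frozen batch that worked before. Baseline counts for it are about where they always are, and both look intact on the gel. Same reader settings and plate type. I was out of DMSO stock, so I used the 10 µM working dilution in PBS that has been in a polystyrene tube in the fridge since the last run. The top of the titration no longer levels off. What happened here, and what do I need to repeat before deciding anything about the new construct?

Most likely my working dilution has lost much of its tacrolimus. It is hydrophobic and poorly soluble in water, and a month at 10 µM in PBS in polystyrene gave it every chance to stick to the tube, precipitate or degrade. That would explain both constructs failing equally, and the missing plateau suggests that I only reached the foot of the curve. This run tells me nothing about the new construct.

Less likely, the frozen protein has lost binding activity, which neither the gel nor the baseline counts would reveal, or something is off in the assay buffer shared by both. The quickest check is the original sensor with the old dilution and fresh tacrolimus side by side, at my usual top concentration. If fresh drug restores about 1.4-fold, that settles it. If not, I'll try fresh buffer, then another aliquot, and only then a new prep.

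First I need a new stock from powder, 10 mM in dry DMSO, stored in small aliquots at -20 °C. I'll do the serial dilution in DMSO and add each point directly to the assay on the day, keeping DMSO at 1% or less and equal in every well, including the blanks. Glass or polypropylene is better for the dilutions, and I won't store any in PBS again.

Once the original behaves, I'll repeat the full titration of both constructs on one plate, in triplicate, at the same protein concentration and from the same dilution series. Twelve threefold steps down from 10 µM should cover both plateaus. Reading at 30 and 60 minutes will show whether they have equilibrated.

The comparison only counts if the original returns to about 1.4-fold with its usual midpoint and a clear plateau. Then I can compare maximum response and midpoint separately, since moving the dye could change either, and confirm on a second day. If the new one is still weak, I'll check its labelling and free dye before dropping it.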